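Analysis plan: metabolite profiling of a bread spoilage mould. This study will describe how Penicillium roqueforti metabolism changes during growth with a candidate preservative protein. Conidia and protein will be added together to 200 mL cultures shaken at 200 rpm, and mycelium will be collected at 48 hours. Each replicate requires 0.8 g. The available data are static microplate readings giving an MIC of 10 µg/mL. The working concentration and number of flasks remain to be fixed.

The working concentration will be set by a pilot that matches the main run in vessel, volume, shaking, medium, inoculum and harvest time. A customary tenth of the MIC could yield nothing, because an antifungal protein can suppress all growth in shaken flasks at around MIC/60 and leave only a twentieth of normal biomass at around MIC/130. Richer medium and heavier inoculation cannot be relied on to prevent this. These magnitudes rest on one protein and another fungus, so they only guide the search.

1. We will test twofold dilutions from 0.625 to about 0.01 µg/mL with untreated controls, extending either end until partial growth is bracketed.
2. We will select a dose that lowers mycelial weight reproducibly while leaving a usable harvest.
3. Flasks per replicate will equal 0.8 g divided by treated yield per flask, rounded up.
4. Before extraction, we will compare the treated-to-control biomass ratio with the pilot value.

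If inhibition is severe, metabolite differences will be reported as possibly reflecting delayed development.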